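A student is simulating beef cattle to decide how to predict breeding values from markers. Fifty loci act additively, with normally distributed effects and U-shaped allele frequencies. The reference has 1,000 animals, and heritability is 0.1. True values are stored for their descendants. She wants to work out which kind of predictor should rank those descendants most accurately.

The usual choice is GBLUP, since the trait is additive. However, each locus contributes variance 2p(1−p)a², for frequency p and effect a. Squaring effects and weighting by uneven frequencies lets a handful dominate. GBLUP's equal marker priors ignore this, whereas trees target those loci. A tuned random forest can therefore win, particularly with this small reference and low heritability. Adding QTL dilutes the targets, hurting forests while barely affecting GBLUP.

Evidence is limited, so she should tune separately and compare both models' correlations with descendants' true values over 20 shared replicates, at 50, 100 and 5,000 QTL.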